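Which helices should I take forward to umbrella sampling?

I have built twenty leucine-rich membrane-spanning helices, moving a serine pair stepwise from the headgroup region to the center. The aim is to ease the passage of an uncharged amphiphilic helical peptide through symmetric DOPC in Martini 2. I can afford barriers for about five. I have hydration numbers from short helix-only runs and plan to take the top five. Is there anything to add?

Yes, count lipid tails in the core and let that lead your choice. Polar residues near the midplane reduce tail density there, which eases crossing even though little water enters. Hydration peaks at intermediate depth, while the barrier generally continues to drop as residues move inward. Your top five could therefore omit the best helpers, and membrane thinning has the same blind spot.

1. Run every design and a fully hydrophobic reference, such as polyleucine, for at least a microsecond in identical bilayers, with replicas. Discard designs that stop spanning the membrane.
2. Calculate T, the mean number of tail beads within 2.0 nm of the helix laterally and 0.5 nm above or below the membrane center.
3. Calculate W, the mean number of water beads within 2.5 nm laterally and 2.0 nm above or below the center. Look at each leaflet separately too when the serines are off center.
4. Plot T(reference) − T(design) and W(design) − W(reference) against serine depth. Show replica errors, since counts may differ by just a few percent.
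5. Rank by tail loss, using water gain to separate close candidates. If the differences are lost in the noise, take the deeper pair. Never drop a central design because it is dry.
6. Spend your five calculations on four leaders and the wettest remaining design.

Do not skip that last step. Labs have had mixed results, and the depth evidence comes from a narrow set of coarse-grained conditions, so you need to see whether the order holds in your system. Since you have one fixed peptide, a cheaper check is its transmembrane free energy relative to its adsorbed state, which tracks the barrier linearly.

Any combined score would need calibrating against your own barriers. Also, neither count detects direct helix–peptide attraction, which matters if you later vary aromatic content or polar patch compactness.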